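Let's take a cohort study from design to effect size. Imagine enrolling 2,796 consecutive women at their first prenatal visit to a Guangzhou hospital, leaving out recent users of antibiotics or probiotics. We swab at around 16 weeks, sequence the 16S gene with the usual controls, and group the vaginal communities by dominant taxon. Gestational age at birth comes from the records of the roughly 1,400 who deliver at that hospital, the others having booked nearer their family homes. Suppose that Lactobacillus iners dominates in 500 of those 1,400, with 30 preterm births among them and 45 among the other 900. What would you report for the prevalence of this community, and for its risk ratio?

We begin with the arithmetic. L. iners dominates in 500 of 1,400 women, or 35.7%. The risk of preterm birth is 30 in 500, or 6%, in that group, and 45 in 900, or 5%, in the others. Dividing one by the other gives a risk ratio of 1.2.

Half the cohort delivered elsewhere, so we should ask whether those who stayed could give a distorted picture. For the prevalence to be wrong, the choice of hospital would have to be related to the vaginal community. These women left to be near their family homes, a reason with little connection to which bacterium dominates. They might differ somewhat in age, income or region of origin, but even if their prevalence were five percentage points higher or lower, the whole-cohort figure would move by only about 2.5 points. We also swabbed them before they left, so their community types are not lost to us.

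Distorting the risk ratio takes more. Leaving would have to be related to preterm birth, and differently so in the two community groups. If the hospital simply kept more high-risk pregnancies of every community type, both risks would rise together and their ratio would change little. Booking near family gives us no good reason to expect selection that depends on both community and outcome. What the departures mainly cost us is precision, since we are left with only 75 preterm births.

The straightforward figures stand. Among the 1,400 women with delivery records, we report an L. iners prevalence of 35.7%, with an approximate 95% confidence interval of 33% to 38%, and a crude risk ratio of 1.2, with an interval of roughly 0.77 to 1.9. That gives no clear evidence of an association with preterm birth, although it leaves room for a moderate one.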